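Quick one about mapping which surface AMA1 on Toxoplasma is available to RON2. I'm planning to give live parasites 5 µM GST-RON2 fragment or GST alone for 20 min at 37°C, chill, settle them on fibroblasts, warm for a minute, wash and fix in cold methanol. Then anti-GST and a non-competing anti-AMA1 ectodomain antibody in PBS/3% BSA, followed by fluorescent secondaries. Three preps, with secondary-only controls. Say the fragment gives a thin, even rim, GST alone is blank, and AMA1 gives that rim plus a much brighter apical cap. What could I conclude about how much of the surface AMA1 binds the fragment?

I'll follow the parasite through this. For twenty minutes at 37°C, it is alive with an intact membrane. It holds most of its AMA1 in apical micronemes and releases a little onto the surface, where it spreads backwards and is shed. The GST fragment can reach only that exposed pool. Chilling slows this traffic, and the minute of warming on fibroblasts restarts secretion. Could fresh, unlabelled AMA1 make the cap? It might contribute, especially if little free fragment remains, but I doubt that one minute empties the micronemes.

Then the parasite meets cold methanol, which extracts its lipids and opens both the plasma membrane and the micronemes. With formaldehyde I'd wonder whether some incidental leakiness had let antibodies in, but none is used here, and methanol permeabilises thoroughly even with no detergent in the antibody buffer. When anti-AMA1 arrives, it reaches the large internal store that the fragment never encountered. An ectodomain epitope doesn't help, because that domain is also present inside micronemes. So my two channels report different pools, and I'd expect a bright apical cap even if every surface molecule had bound fragment. Neither GST alone nor secondary-only controls would reveal this.

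I could conclude that the fragment binds specifically to the parasite surface, in a pattern consistent with AMA1. I couldn't say what fraction of surface AMA1 binds, or that an apical surface pool is unavailable to RON2, because the cap is most likely micronemal. To compare surface pools, I'd stain live, chilled parasites with both antibodies, wash and then fix, or use light formaldehyde fixation without detergent and confirm that an internal marker stays dark. Even matching rims would show only shared distribution, so estimating a fraction would also need a fragment titration to saturation and calibrated signals.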